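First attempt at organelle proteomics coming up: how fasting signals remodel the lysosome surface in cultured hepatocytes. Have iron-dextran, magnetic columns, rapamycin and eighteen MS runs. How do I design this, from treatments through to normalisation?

I'd run three conditions in five independent replicates: vehicle, rapamycin (100 nM), and amino acid and serum withdrawal, each for two hours. Rapamycin can't stand in for fasting. It only partly inhibits mTORC1 and can trap it on lysosomes, whereas starvation releases it. Trapped mTORC1 may exclude other Rag-dependent proteins, so some, such as AP-5/SPG11/SPG15, can rise with starvation yet fall with rapamycin. Hepatocytes may differ, so compare each treatment with vehicle separately and don't require hits to agree. Spend the remaining three runs on mock isolations without iron to identify background.

Start with two 15 cm dishes per sample. Pulse with iron-dextran overnight and chase for about 24 hours before treating, so loading is equal. Homogenise cold in detergent-free 250 mM sucrose buffer with protease and phosphatase inhibitors, spin at 800 g for ten minutes, and load the supernatant. Wash gently, since surface proteins detach easily, and elute off the magnet. Process each replicate's conditions together and randomise run order.

Pilot by western first, looking for LAMP1 enrichment, little mitochondrial or ER contamination, and loss of lysosomal mTOR after starvation. Rapamycin shouldn't displace it.

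Use label-free DIA with equal peptide loads. Normalise log intensities to the median of integral lysosomal membrane proteins, keeping mocks separate, then use limma with replicate as a block and 5% FDR.

Starvation also delivers autophagic cargo into lysosomes, so confirm surface hits by protease sensitivity of intact organelles. Save input lysates to distinguish recruitment from altered expression.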